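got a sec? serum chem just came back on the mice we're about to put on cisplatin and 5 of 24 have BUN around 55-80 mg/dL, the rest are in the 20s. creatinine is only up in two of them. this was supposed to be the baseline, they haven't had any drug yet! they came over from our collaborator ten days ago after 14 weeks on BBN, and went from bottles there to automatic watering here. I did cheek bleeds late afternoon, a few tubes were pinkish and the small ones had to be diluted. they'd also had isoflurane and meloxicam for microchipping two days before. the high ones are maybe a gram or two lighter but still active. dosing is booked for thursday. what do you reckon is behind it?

My bet is dehydration from the switch to automatic watering, given the weight loss and BUN rising more than creatinine. Meloxicam may have added kidney injury. After 14 weeks of BBN, though, tumor obstruction is a real possibility, especially in the two with high creatinine. Mild hemolysis won't explain those BUNs, but check the dilution math.

Today, see whether the five share cages, test the valves, and add bottles and gel. Ask your vet about 0.5 to 1 mL of warm subcutaneous saline once you know they're urinating. A distended bladder with no urine needs immediate attention.

Skip further meloxicam, weigh daily and repeat the chemistry in 48 hours. Dehydration should correct, so ultrasound any that stay high for hydronephrosis. If they're BALB/c females, scan the kidneys in all 24 before dosing, since their BBN tumors tend to arise in the renal pelvis or ureter, and one blocked side can leave BUN normal. Dose the other 19 Thursday if their weights are steady and any scans are clear, and hold these five until they normalize.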